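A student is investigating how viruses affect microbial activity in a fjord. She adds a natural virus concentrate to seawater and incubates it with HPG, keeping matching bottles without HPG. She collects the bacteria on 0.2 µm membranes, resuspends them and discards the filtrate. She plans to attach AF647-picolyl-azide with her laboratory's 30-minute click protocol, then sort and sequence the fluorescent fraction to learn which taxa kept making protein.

**1. When can half an hour of click labeling be too little for sorting?**

It can fall short when the targets are free virions. They contain little protein and lie close to the instrument's detection limit. For them, a sensible starting point is about six hours under argon with 0.1 µM dye and ample copper, ligand, ascorbate and aminoguanidine, which can raise signal and reduce background.

**2. Does that concern apply to the material she kept?**

It does not. Viruses are her treatment, but she is sorting the bacteria retained on the membrane. An active cell holds far more new protein than a virion and usually becomes bright enough in 30 minutes. She has no reason to spend most of a day on the reaction.

**3. How should she proceed?**

She should run the established protocol on both the HPG and no-HPG cells, wash away free dye and apply a DNA counterstain. She should then set the AF647 threshold above the control population and collect the DNA-positive cells that exceed it for sequencing.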